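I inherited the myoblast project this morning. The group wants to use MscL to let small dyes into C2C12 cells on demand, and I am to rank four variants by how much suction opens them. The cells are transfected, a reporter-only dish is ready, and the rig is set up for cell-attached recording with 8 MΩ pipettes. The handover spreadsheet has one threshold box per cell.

Which response belongs in that box? If I enter the first, all four variants could look equally reluctant. Early ramps often give only small, ragged bursts, perhaps because the cytoskeleton is carrying the load. Those are partial responses. My ranking needs the full ones, which are big, smooth and snap shut on release, and I may have to work each patch repeatedly to get several.

I'll pilot about ten cycles to 150 mmHg, pushing past flickers and resting between pulls, then lock the speed, rest and cycle limit. I'll code the files and hide pressure while sorting waveforms. Anything that misses baseline afterward goes out.

The sheet needs more columns: mean full onset pressure, mean partial onset pressure and cycle of conversion. I'll rank on the first of those, one value per cell. Patches that never convert get a blank there and are tallied.

I can't assume a thinly supported observation from neurons holds in myoblasts. I'll check that full thresholds stabilize, that excision gives similar values, and that the reporter dish stays quiet through equal cycling.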